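Is a mosquito cell culture clean if sequencing finds no viral small RNAs? It may still carry a densovirus. These fragments appear when the cell's defences process viral RNA, and some infected stocks yield essentially none, possibly because that processing doesn't occur. A test that relies on a later event can overlook the earlier one.

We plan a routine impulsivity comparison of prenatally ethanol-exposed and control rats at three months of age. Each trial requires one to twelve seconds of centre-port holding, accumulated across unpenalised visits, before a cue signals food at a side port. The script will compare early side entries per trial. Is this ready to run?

This score also relies on a later event, so whatever stops short of it will be lost. Setting off early corresponds to infection, and reaching the side port to making small RNAs. Rats that keep starting and retreating will look patient, and an exposure effect could be missed. Amend the script first.

1. Score pre-cue withdrawals followed by a quick return, without a side visit, as a main outcome beside early entries. Expect several times as many.
2. Set cutoffs for sensor flicker and long absences while blind to group, checking against video.
3. Divide both counts by trials, allowing several events per trial and excluding correction trials.
4. Fix a split, such as four seconds, and report both outcomes for short and long holds, because easy trials can dilute a difference.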